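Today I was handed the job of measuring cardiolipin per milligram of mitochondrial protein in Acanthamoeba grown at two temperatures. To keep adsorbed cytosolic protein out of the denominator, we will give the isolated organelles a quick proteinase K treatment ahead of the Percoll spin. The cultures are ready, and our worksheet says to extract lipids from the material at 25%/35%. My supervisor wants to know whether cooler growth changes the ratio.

A ratio taken straight from that fraction could describe mostly stray membranes, and I might report a difference in contamination as an effect of temperature. After proteinase K, the bulk of the mitochondria may lie at 35%/50%, still intact. The enzyme removes hardly any mass, but it is thought to sever links to low-density fragments that keep mitochondria afloat.

So I must locate them before extracting anything. For each temperature, I will prepare digested and undigested portions and load each over 4 mL of 25%, 2 mL of 35% and a 2 mL cushion of 50% isotonic Percoll. After an hour at 42,000 g in the cold, I will pull both interfaces and wash them separately.

I expect to extract the deeper band from the digested tubes. However, the effect has a narrow evidence base, and my two cultures might carry different amounts of attached membrane. I will blot for mitochondrial and contaminant markers and check that an intermembrane-space protein survived. Only fractions of comparable purity will enter the cardiolipin comparison.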